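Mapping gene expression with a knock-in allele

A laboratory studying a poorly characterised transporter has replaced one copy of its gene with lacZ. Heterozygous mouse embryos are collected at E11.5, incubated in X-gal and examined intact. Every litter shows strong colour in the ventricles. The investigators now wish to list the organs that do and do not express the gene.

Such patterns form when β-galactosidase deposits blue product, which must then be seen through the surrounding tissue. Liver deposits can escape notice even in convincing specimens, probably because the liver is blood-coloured and directly underlies the heart. A heart-positive line therefore needs sectioning before liver expression is excluded. Embed using ethanol and paraffin:alcohol baths, avoiding xylene because it can dissolve the deposits. Examine uncounterstained 5 µm sections of both organs against a wild-type control. Verify that the ventricles remain blue, and seek stain within liver cells on at least two sections.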